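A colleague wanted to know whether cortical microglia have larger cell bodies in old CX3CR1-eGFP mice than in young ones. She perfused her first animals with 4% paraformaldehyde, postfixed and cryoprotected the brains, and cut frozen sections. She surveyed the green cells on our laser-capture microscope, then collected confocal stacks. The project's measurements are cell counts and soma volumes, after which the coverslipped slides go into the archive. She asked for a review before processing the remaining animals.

Keep the paraformaldehyde protocol and process the remaining mice in the same way. It holds soluble eGFP in place and preserves the cell shapes she intends to measure.

Fixation becomes a problem when fluorescent cells are to be captured for RNA sequencing, because crosslinking reduces both the amount and the quality of recoverable RNA. For that purpose, one would omit the fixative, perfuse with sucrose and soak the brain in sucrose overnight before freezing. Her use of the capture microscope might bring that concern to mind, but she only looked through it. Her slides end up in the archive, and all her measurements come from images. Leaving out the fixative would sacrifice morphology to protect RNA that nobody will extract.

The usual imaging precautions are enough. She should hold postfixation time, section thickness and confocal settings constant across ages, and sample matching cortical areas. An empty spectral channel will help her recognize autofluorescent lipofuscin in the older brains. She should measure coded images and treat each mouse as one replicate.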